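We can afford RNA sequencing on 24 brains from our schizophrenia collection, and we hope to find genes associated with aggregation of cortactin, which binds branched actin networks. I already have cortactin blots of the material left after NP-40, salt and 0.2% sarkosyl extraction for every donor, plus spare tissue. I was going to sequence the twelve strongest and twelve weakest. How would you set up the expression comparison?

Reclassify the donors before sequencing. Those blots may mainly measure cortactin attached to surviving actin, so your weakest twelve could include the brains richest in aggregates. Such a reversal is not established for cortactin, but it would invert your interpretation.

Pilot the following preparation, adjusting it until actin is absent from the blot and a reference aggregate is still visible.

Use 50 mM HEPES, pH 7.5, at 0–4 °C. Pellet 10% homogenate from 0.5% Triton X-100 twice (20 minutes, 20,000 × g). Switch to 45-minute spins at 130,000 × g for two rounds of 1.6 M sucrose plus 0.5% Triton. Digest for 16 hours with DNase I (40 units/mL) in 1 M NaCl, 20 mM magnesium chloride and 30 mM calcium chloride, then spin. Follow with one enzyme-free wash and two in 0.5% sarkosyl. Solubilize in 8 M urea plus 1% SDS.

Have a blinded reader call each donor positive or negative for cortactin, and check homogenate levels too. Sequence positives against negatives, matched for age, postmortem interval and RNA quality. Negative means only that no aggregate was detected, since harsh washing loses some.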